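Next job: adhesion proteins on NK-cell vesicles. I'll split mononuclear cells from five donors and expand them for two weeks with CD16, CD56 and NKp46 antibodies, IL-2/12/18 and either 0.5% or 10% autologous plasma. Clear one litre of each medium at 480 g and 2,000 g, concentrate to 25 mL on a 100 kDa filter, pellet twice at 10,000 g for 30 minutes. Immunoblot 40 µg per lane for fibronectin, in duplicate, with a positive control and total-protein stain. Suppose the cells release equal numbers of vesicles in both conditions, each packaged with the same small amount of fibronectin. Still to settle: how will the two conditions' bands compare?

Plasma contains roughly 300 µg/mL fibronectin, so these media start with about 30 mg versus 1.5 mg. The 100 kDa filter retains it, and although two spins remove most soluble protein, fibronectin aggregates, coats vesicles and pellets alongside plasma's own particles. Even 0.01% carryover from the richer medium gives about 3 µg, ample to swamp a small packaged amount.

**The 10% plasma band will probably be stronger despite identical packaging.** Equal protein loading may compress the difference well below twentyfold, but cannot identify its source. I'll process matched cell-free media at both plasma concentrations, and move both cultures into plasma-free medium for collection before attributing any difference to the cells.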